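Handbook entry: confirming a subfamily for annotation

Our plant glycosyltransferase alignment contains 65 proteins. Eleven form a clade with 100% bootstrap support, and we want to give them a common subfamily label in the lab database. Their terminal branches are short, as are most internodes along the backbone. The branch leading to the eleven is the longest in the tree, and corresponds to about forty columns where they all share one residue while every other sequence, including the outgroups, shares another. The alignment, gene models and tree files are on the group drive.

Use the routine confirmation procedure for this group. A clade of short branches deserves extra investigation when it sits on a short stem and may consist of the least diverged sequences, left together by ancestral similarity as faster lineages attract each other. These eleven have a long stem and share dozens of changes away from the residues found in the outgroups. They are united by derived states, so repeated removal and divergence ranking would address a cause that is absent.

1. Inspect the alignment and gene models, especially around the supporting columns. A misaligned block or a consistently mispredicted exon can create many apparent shared changes at once.
2. Test each sequence's amino acid composition against the mean by chi-square. Similar compositional biases can bring unrelated proteins together, so note whether failures concentrate in the group.
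3. Select a substitution model with rate variation among sites, and run several independent likelihood searches with bootstrapping. Multiple starts reduce the risk of reporting a poor local optimum.
4. Repeat under another reasonable model and with stricter trimming. A database label should not depend on one set of analysis choices.
5. Change the outgroups and rerun with different subsets of the eleven. This reveals whether the result rests on a particular sample.
6. Compare known functions, indels and intron positions. Shared function can favor similar residues, whereas matching gene structure offers evidence separate from the substitutions used to build the tree.
7. Archive the alignment, settings and trees with the membership list, so that the decision can be revisited when new genomes arrive.

If the group holds through these checks, assign the subfamily label and record its support. Treat the branching order inside it and its position on the backbone as separate questions, because the long stem establishes neither.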